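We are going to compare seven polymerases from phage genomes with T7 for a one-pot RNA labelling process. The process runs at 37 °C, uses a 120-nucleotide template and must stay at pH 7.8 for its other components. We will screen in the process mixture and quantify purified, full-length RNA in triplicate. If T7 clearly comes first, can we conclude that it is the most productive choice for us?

At first sight this resembles a familiar unfair contest, with varied candidates assessed at a single setting that is comfortable for the benchmark. Those with distant optima lose ground, and the order can reverse in use. Mined phage polymerases that peak around pH 6.5 can be underrated two- to sixfold in this way.

But a reversal in use needs the working conditions to differ from the test conditions. Your process is held at pH 7.8, so any output available only in acid is output that you could never collect. The screen measures exactly the performance you need.

So yes, you can draw that conclusion. Rank all eight in the process mixture as planned, choose T7 if it wins, and report it as the highest-yielding under those conditions.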